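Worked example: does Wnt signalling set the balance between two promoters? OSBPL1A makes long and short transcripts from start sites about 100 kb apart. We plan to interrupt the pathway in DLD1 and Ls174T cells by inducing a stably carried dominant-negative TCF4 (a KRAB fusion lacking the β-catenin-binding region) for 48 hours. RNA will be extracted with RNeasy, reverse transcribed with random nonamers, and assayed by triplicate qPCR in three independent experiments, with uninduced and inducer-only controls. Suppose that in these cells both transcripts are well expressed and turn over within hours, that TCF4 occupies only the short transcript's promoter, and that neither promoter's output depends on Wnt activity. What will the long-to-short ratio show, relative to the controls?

Let's start with what the induced protein does on DNA. It cannot bind β-catenin, but it keeps TCF4's DNA-binding domain and carries KRAB, which recruits KAP1 and silencing machinery. An induced construct will probably match or exceed endogenous TCF4, so it should occupy the short promoter much of the time. Once there, it can repress transcription whether or not that promoter ever needed Wnt.

Could silencing reach both promoters and cancel in the ratio? KRAB repression is strongest within a few kilobases and can spread over a few tens. The long promoter is about 100 kb away and unbound, so it should be largely spared. Any effect on polymerase passing through the silenced region should be smaller than that on initiation there.

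Could existing RNA hide the change? With a rough half-life of four hours, 48 hours gives us twelve half-lives. Even allowing a day for induction and silencing, only about 2% of the old RNA remains. Both transcripts are well expressed, so we have room to measure a fall. As an illustration, 70–90% repression of the short promoter raises the ratio roughly three- to tenfold. Neither control contains induced fusion protein, so neither reproduces this effect.

We therefore expect the long-to-short ratio to rise relative to both controls, because the short transcript falls while the long stays roughly level. That would look like Wnt regulation but would reflect KRAB recruitment. To test Wnt dependence, we should deplete β-catenin or induce dominant-negative TCF4 without KRAB, confirming that AXIN2 falls. Under our assumptions, β-catenin depletion will leave the ratio unchanged.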